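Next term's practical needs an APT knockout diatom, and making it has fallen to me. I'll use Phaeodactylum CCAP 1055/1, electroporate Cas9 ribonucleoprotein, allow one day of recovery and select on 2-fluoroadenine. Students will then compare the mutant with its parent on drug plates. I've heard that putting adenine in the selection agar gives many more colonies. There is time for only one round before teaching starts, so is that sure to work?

Yes, I can count on adenine to improve the yield. The benefit is known for this strain, this delivery method and this recovery time, albeit with a single guide. It is also large: without adenine I should expect to lose nearly all my resistant colonies. With one round available, it goes in every selection plate.

My instinct would have been to leave it out. The mutant lacks the enzyme that salvages adenine, and the parent barely grows on the recommended dose. But those facts don't tell me how a cell edited yesterday will cope with 2-fluoroadenine. If students ask why it helps, I can offer two possibilities. It might lessen the drug's toxicity through other purine pathways, or it might compete with the drug for APT protein still in the cell.

Here is my schedule.

1. Beforehand, I'll make half-salt L1 agar with 10 µM 2-fluoroadenine and 5 µg/ml adenine.
2. On the first day, I'll electroporate spheroplasts with the APT ribonucleoprotein, and treat a second aliquot identically but without guide.
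3. Both go into 10 ml of nonselective L1 apiece for 16 to 24 hours.
4. On the second day, I'll spread them on the prepared plates and move these to 18 °C, with the lights on for 16 hours daily.
5. About two weeks later I'll pick colonies. The plates without guide should be clear, and growth there would send me to the drug batch and the plating density.
6. I'll genotype each candidate by allele-specific PCR and sequencing. A clone with one unreadable allele stays unconfirmed, so I'll choose one in which I can read a disruption in both.

The parent culture for the class stays in normal medium with no supplement. Today I'll order adenine along with the drug and book the electroporator.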